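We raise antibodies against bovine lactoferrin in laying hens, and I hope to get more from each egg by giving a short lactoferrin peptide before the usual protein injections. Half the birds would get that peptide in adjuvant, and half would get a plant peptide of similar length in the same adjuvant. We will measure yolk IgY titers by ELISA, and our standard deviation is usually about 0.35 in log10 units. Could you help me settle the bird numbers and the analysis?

The usual approach is to compare those two groups and credit any gap to the lactoferrin peptide. Its flaw is that an unrelated peptide can itself lower the response to the later protein, by something like threefold, so useless priming can look successful. This can happen even when the control has no homology to the antigen or host and provokes nothing detectable after priming alone.

1. Above all, add concurrent hens primed with adjuvant alone. Include a buffer group to measure the adjuvant's effect, and a second unrelated peptide if space permits. Give every bird identical lactoferrin injections.

2. For 80% power, allow about 16s²/d² hens per group, where s is the standard deviation and d is the log10 difference sought. With s = 0.35 and d = 0.5, that is eight. Add more for multiple comparisons.

3. Call the mean log10 titers T for the lactoferrin peptide, C for the plant peptide and A for adjuvant alone. Your planned comparison is T − C = (T − A) + (A − C), which is real gain plus control suppression. Estimate all three differences by ANOVA with Tukey intervals, and convert each to a fold change as 10^difference.

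4. Adopt priming only if T exceeds both A and C. If T is near A and C is lower, report that the plant peptide suppressed the response. Wide intervals settle nothing.

5. At the final collection, measure responses to the plant peptide itself, since these may emerge late. Compare lactoferrin-specific cytokines in those hens with the adjuvant-only hens.

6. Test IgY against individual lactoferrin peptides as well as whole protein, because priming can favor one region without raising the total. Leave mechanisms until you know which group moved.

Evidence for this suppression is thin and comes from mice, so do not correct your titers by threefold. Your adjuvant-only birds will show whether it happens in your flock.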